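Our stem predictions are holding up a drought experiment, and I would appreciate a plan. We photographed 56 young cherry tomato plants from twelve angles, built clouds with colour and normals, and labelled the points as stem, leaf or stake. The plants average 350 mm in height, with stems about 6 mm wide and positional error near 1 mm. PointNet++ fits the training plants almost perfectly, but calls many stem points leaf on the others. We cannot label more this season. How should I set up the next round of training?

I would start with a search over coordinate jitter that goes far beyond your measurement error. A realistic 1 mm is only about 0.003 of plant height and may change almost nothing. The useful range could be roughly 15 to 40 mm. Such noise probably stops the network memorising positions while leaving it colour and normals to learn from.

1. Split by plant, for example into 36 for training, ten for validation and ten for a final test.

2. Scale every cloud to a height of one. Compute normals on this clean geometry and store them.

3. Each time a training plant is loaded, add an independent Gaussian draw with standard deviation σ to each x, y and z. Keep its colours, stored normals and labels unchanged. Never jitter validation or test plants.

4. Disable any clipping in the jitter function, since a default cap can cancel the large settings.

5. Train with σ = 0, 0.02, 0.04, 0.08 and 0.12, using several seeds each. Expect the stronger settings to smear the organs beyond recognition, and run them anyway. If validation F1 is still rising at 0.12, go further.

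6. Pick a value inside the plateau of mean stem F1, treating gaps of two or three points as ties. An average over all classes can hide much of the improvement.

7. Check that validation loss no longer climbs as training proceeds.

8. Also try a fresh point subsample every batch and random rotation about the vertical axis. Both can help substantially, but their gains may overlap with that of jitter.

9. Fix your choices and score the ten test plants once.

For a model this overfitted, a gain of around 15 points in stem F1 is plausible, but the evidence is limited, so rely on your own comparison with σ = 0. If you later use coordinates alone or recompute normals after jittering, repeat the search with small values included, because heavy noise may then be harmful.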